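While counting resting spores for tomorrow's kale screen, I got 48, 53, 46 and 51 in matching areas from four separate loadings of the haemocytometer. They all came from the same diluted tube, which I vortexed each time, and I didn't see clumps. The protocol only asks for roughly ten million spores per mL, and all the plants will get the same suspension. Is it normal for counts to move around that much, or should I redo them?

Yes, that's normal, and there's no need to redo them. Spores settle into the grid at random, so with about 50 per count you'd expect a standard deviation of around seven from chance alone. Yours average 49.5 with a standard deviation of about three. Counting 198 spores in total puts the sampling error at roughly 7%, which is plenty good enough for a screen where every plant gets the same suspension.

Use 49.5 to work out the concentration, remembering to multiply by the dilution factor for that tube, and adjust the stock to ten million per mL. Keep it in the fridge overnight. Tomorrow, shake it well before you start and swirl it every few plants, because the spores settle and that could otherwise give the first and last pots different doses.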